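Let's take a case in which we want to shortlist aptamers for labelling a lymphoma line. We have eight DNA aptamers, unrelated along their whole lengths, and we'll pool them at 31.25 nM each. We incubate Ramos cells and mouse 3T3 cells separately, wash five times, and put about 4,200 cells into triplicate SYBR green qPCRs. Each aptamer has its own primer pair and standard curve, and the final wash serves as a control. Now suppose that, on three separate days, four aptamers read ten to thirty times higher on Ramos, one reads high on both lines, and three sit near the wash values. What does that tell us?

An aptamer is a folded DNA strand, so it serves both as the binding molecule and as its own PCR template. Strands that hold on to the cells survive the washes, and qPCR counts what remains. Each standard curve converts cycle threshold into copies for that sequence, allowing for differences in amplification efficiency. With equal cell numbers, we can then compare how much of each aptamer the two lines retain, while the final wash shows how much could be carried over in the liquid.

Because SYBR green reports any double-stranded product, we might wonder whether one primer pair is also amplifying other members of the pool. That would need shared or very similar priming sites, as we would have with aptamers carrying the same library flanks. Ours are unrelated along their whole lengths, so cross-amplification is unlikely, and we can read each signal as belonging to its own aptamer.

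Four aptamers therefore bind Ramos preferentially. A ten- to thirtyfold difference corresponds to roughly three to five PCR cycles, well beyond ordinary replicate scatter or cell-counting error, and we see it on three separate days. The aptamer that reads high on both lines is retained by cells but does not distinguish them. It may recognise a shared surface feature or simply be sticky, and either way it is no use for telling these lines apart. The three near the wash values show no detectable binding under these conditions, meaning that at 31.25 nM in this pool they either bind too little or come off during five washes.

We shortlist the four Ramos-enriched aptamers and set the other four aside. Within the shortlist, we give priority to those that combine the most copies per Ramos cell with the lowest retention on 3T3, since they should give the strongest label and the cleanest contrast.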